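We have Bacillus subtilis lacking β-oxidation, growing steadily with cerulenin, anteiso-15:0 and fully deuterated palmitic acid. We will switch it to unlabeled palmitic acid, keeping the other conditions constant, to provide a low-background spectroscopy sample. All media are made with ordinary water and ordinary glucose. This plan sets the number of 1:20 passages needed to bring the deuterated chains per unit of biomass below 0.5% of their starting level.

Most people would begin with the dilution formula, and here that is the right choice. After n passages at dilution factor D, each regrown to the same density, the inherited fraction is D^(-n).

That formula can be too optimistic when the chains being removed are ones the cell can make. Cerulenin may not stop synthesis immediately or completely, so clearing native fatty acids calls for GC/MS at each passage and may take several extra passages. Our target, however, is a purchased, fully deuterated chain. Cells growing in ordinary water on ordinary glucose cannot produce it, however well or poorly the inhibitor works. Once it is withdrawn, its total amount cannot rise, and new growth must dilute it.

We will therefore proceed in the usual way.

1. We will grow the labeled culture to an OD600 of 0.9 and record that as the reference density.

2. We will pellet the cells and wash them twice in warm medium containing albumin and the unlabeled supplements. This removes dissolved and carrier-bound label that could otherwise be taken up later.

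3. We will resuspend the cells at the reference density in a clean vessel, then dilute them 1:20 into unlabeled medium with the usual fresh cerulenin.

4. We will regrow the culture to an OD600 of 0.9. The expected label per unit of biomass is then 1/20 of the starting level, or 5%, which is above our limit.

5. We will dilute 1:20 again and regrow to the same density. The expected level is now 1/400, or 0.25%, which meets the requirement. Any label shed into the medium would only lower it.

6. We will harvest and wash the cells, and report the passage count, densities and calculated carryover.

Two passages are sufficient, and this question requires no passage-by-passage chromatography. The reported figure will describe the remaining deuterated chains relative to their starting level.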